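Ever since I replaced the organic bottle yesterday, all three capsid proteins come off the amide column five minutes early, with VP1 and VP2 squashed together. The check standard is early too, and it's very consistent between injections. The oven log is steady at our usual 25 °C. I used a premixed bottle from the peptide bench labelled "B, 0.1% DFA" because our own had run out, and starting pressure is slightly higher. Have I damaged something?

Probably not. My bet is that the peptide bottle contains water, since their B is often 80% acetonitrile. Water is the strong solvent on an amide column and also raises viscosity, which explains both the early peaks and the higher pressure.

1. Ask the peptide bench for their recipe and compare it with yours.
2. Make fresh organic to your own method, with 0.1% DFA, and purge that line thoroughly.
3. Equilibrate for 20 to 30 column volumes, run a blank gradient, then inject the check standard twice.

If retention and pressure recover, rerun everything since the swap. If the peaks are still early, remake the aqueous bottle too, confirm the line assignments and test the pump's proportioning before suspecting the column.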